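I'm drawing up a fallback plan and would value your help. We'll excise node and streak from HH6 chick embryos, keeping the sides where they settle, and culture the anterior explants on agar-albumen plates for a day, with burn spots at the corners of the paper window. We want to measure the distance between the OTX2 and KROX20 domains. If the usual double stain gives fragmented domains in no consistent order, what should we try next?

Most people would suspect that the explants were too young to express KROX20, but at HH6 you can expect it reliably. I would look instead at the unjoined cut and the open membrane around it. Once a growing layer is divided and has space to expand, each part folds on its own course. A stain then records where the parts have ended up, and can look chaotic although their identities are sound.

Corner burns do little to restrain the spreading extraembryonic tissue. Your two neural halves can grow forwards, strike each other and protrude backwards into the slot, often turning the brain inside out. OTX2 then appears in two to four patches behind KROX20. Your distances would measure that displacement, and you could spend weeks adjusting a stain that was working.

Change the mounting next, or better, from the outset. After clearing yolk and saline from the explant and nearby membrane, use an eyelash knife to bring the sides together along the midline. Set a soldering iron to about 250°C and burn a barrier of small spots right around the explant, close to its edge. Try several distances, keeping one that holds the cut shut without scorching. Use both steps, verify contact and record the orientation before incubating. By 24 hours, you should have a healed midline and sharper domains, with OTX2 anterior to KROX20.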